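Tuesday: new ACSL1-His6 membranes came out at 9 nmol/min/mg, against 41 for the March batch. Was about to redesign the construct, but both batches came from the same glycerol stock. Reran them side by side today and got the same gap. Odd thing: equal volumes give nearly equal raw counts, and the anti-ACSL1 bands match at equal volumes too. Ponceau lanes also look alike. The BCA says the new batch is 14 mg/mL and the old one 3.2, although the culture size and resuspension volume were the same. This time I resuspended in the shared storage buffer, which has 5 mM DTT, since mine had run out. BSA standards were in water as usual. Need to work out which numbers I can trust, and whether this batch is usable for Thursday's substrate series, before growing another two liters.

The new BCA value is almost certainly the bad number. DTT reduces copper, so 5 mM gives strong color that my standards in water don't account for. The apparent protein ratio is 14/3.2, or 4.4, and the activity ratio is 41/9, or 4.6, so the denominator explains essentially the whole gap. Counts, western and Ponceau all say the batches are alike. If the new one is really about 3.2 mg/mL, it comes out at about 39 nmol/min/mg.

I can trust the raw counts and the March figures, assuming my old buffer had no reductant. The 14 and the 9 should go. The side-by-side rerun only reproduced the gap because it used the same protein values.

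To settle it before Thursday:

1. I'll run the shared buffer alone in the BCA at the dilution I used for the membranes. Strong purple confirms interference, though subtracting that blank won't give a reliable concentration.
2. I'll remeasure both batches by Bradford, which tolerates 5 mM DTT, with matched buffer in the standards. Membranes can read differently by Bradford, so the ratio between batches is what matters, and I can scale it to the March BCA value.
3. If I need a direct BCA number, or the shared buffer has detergent that upsets Bradford, I'll precipitate an aliquot of each with deoxycholate and TCA, wash, and redissolve in SDS with a little NaOH. A reducing-agent-compatible BCA kit would also work.
4. I'll check that the counts are linear with two or three membrane volumes, with conversion under about 10%, so the match isn't just substrate running out.

The batch should be fine for Thursday, with no new culture or redesign. I need to dose it by the corrected concentration, or by the March volume, because using 14 mg/mL would underload it more than fourfold. I'll also include a March aliquot with one reference substrate, and write the DTT concentration on the new tubes.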